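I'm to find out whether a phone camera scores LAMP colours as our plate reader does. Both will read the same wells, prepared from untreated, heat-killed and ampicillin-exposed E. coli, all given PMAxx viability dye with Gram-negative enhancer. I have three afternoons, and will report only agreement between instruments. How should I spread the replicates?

Ampicillin with enhancer makes me pause, because a treatment that changes how a signal is generated can counterfeit a biological effect. This pairing can silence resistant cells, perhaps by letting dye through stressed walls, so that they seem susceptible while live and heat-killed controls pass.

For that to mislead me, though, I'd have to infer susceptibility from a colour. I'm comparing two readings of one well. Whatever makes it negative, both instruments face the same colour, and the untreated cells will supply positives.

I'll keep the staining as planned. I'll prepare a fresh plate each afternoon, scatter the sample types across it, take both readings back to back, and report agreement separately for reader-positive and reader-negative wells.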